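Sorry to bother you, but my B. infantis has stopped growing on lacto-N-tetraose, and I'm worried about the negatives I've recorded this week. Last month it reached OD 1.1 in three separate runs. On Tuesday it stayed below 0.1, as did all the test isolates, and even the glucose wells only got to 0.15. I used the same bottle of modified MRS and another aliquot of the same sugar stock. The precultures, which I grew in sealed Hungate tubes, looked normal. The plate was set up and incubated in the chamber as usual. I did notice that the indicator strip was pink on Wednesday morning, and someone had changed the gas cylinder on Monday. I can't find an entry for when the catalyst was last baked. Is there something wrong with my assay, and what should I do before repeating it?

Oxygen in the chamber is the likeliest cause. The strip was pink and the glucose controls failed, while the sealed precultures grew. Mark this week's negatives as invalid, since they say nothing about LNT use.

Check these in order:

- Read the new cylinder's label and confirm that gas is flowing. You need the specified mix, usually about 5% hydrogen, because the catalyst cannot remove oxygen without it.
- Replace or bake the catalyst, typically at 160 °C for two hours, following the manual. Refresh any desiccant too.
- Leak test the regulator connection, gloves and airlock seals, then purge the chamber.

Wait until a fresh strip stays white overnight or the monitor reads below about 20 ppm oxygen. Make fresh medium with 0.05% cysteine, since the old bottle may have oxidised, and leave medium and plates in the chamber for 24 to 48 hours.

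Before repeating everything, grow a fresh B. infantis preculture on glucose, LNT and no sugar, in both a plate and Hungate tubes. Growth only in tubes points to the chamber, while glucose failing in both points to the medium or inoculum. If both work, rerun the isolates, counting negatives only when their glucose wells and the B. infantis control grow. Hungate tubes or an anaerobic jar will keep you going if repairs are needed.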